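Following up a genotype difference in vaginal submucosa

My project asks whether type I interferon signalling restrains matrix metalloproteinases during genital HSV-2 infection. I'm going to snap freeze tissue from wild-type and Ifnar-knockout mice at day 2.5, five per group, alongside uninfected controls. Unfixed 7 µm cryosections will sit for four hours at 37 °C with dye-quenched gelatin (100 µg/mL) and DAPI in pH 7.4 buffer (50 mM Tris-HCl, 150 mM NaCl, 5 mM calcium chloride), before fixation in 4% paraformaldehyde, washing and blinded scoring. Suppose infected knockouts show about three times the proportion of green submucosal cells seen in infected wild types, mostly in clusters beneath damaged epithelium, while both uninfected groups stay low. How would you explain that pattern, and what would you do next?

Your assay reports gelatin cleavage, so I'd first consider what else could turn cells green. Autofluorescence from eosinophils or damaged tissue would have to rival four hours of accumulated product. That seems unlikely to explain a threefold difference, although uninfected tissue won't fully control for it. Neutrophil elastase is a more credible contributor at pH 7.4, while cysteine cathepsins are disfavoured without acid or reductant. Still, neutrophils also carry abundant MMP-9, and your calcium-containing buffer suits it.

Substrate shouldn't run out. Roughly 50 µL supplies 5 µg of gelatin over only tens of nanolitres of tissue, and saturation of bright cells would tend to shrink the difference.

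The likeliest explanation is that losing interferon signalling increases local gelatinase activity, probably largely MMP-9 and MMP-2, as inflammatory cells gather beneath infected epithelium. That fits your hypothesis, but the restraint could be indirect, through less virus or less recruitment.

Next, I'd run adjacent sections without substrate, with GM6001 or 1,10-phenanthroline, and with AEBSF. I expect metalloproteinase inhibition to remove most of the excess. Then co-stain for Ly6G, F4/80 and HSV antigen, measure viral titres, and use gel zymography to identify the enzymes.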